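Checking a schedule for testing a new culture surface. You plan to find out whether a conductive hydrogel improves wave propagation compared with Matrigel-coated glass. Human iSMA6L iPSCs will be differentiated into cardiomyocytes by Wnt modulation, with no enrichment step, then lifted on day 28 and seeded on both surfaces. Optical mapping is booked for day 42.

Symptom to expect: On this schedule, both surfaces are liable to carry islands of cells, with slow conduction, disordered waves or skipped beats. You could end up rejecting a good hydrogel for a fault introduced during handling.

Where the trouble enters: Look at the day 28 transfer. Mixed cardiomyocyte cultures dissociated on day 21 or later settle mostly into separate clusters and conduct poorly. Those moved by day 18 build branched pathways and conduct evenly, and those never moved stay even as they grow older. The pattern is established in m34Sk3. Support in iSMA6L is thinner, though sufficient to plan around.

What will not fix it: Do not count on the two weeks between seeding and mapping. The defects persist after ten or more days of recovery.

Correction:

1. Have both surfaces ready for a transfer between days 12 and 18, after coordinated beating has started. Use the same day for both.
2. Set aside some wells that will never be dissociated.
3. Treat the others with TrypLE for 5 minutes at 37°C.
4. Seed in RPMI/B27 containing 10 µM Y-27632. Coat both surfaces with Matrigel and match the viable cell density.
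5. Complete all remaining culture on those surfaces, allowing at least 10 days before recording.
6. Map the sheets and the untouched wells at the same age, pacing at 60 and 100 beats per minute. Check that wavefronts are continuous and that each stimulus produces one response.
7. Confirm that the glass controls and untouched wells conduct evenly before interpreting any difference on the hydrogel.

For this test, keep the day 42 booking, bring seeding forward to day 14, and give the cells 28 days on the surfaces being compared.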